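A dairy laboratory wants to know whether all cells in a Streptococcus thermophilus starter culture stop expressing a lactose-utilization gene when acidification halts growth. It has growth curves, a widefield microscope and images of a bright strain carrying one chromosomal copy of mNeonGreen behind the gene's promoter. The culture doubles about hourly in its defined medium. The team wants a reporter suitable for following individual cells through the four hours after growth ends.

Most people would first add the ASV version of the ssrA degradation tag, the familiar E. coli compromise. To assess that choice, consider how fluorescence arises.

With synthesis rate s, growth rate μ and decay rate k, fluorescence concentration follows dF/dt = s − (μ + k)F. Growing cells therefore settle at F = s/(μ + k). When synthesis and growth stop, F(t) = F(0)exp(−kt). Losing half the signal within four hours requires only k ≥ ln(2)/4, about 0.17 per hour.

With hourly doubling and a half-life near an hour and a half, the model predicts that ASV retains roughly two-thirds of untagged brightness. Yet in Streptococcus pyogenes, single-copy mNeonGreen with ASV is almost invisible, for unknown reasons. The supposedly stable LDD variant stays visible and halves in about three hours. Visibility must therefore be observed first, and the mildest tag that decays enough chosen second. The evidence is narrow, so retest both in S. thermophilus.

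1. Fuse codon-optimized mNeonGreen to this species' own full ssrA tag, ending in LDD or ASV, followed by a stop. Integrate these, plus untagged and promoterless controls, at one site.
2. Image growing cells in low-autofluorescence defined medium, starting at 100× and about 300 ms. Reject any variant that does not clearly exceed promoterless background.
3. Block translation during exponential growth with 100 µg/mL spectinomycin, if the strain is susceptible, beside a water control. From background-subtracted signal, calculate k = −ln(F(t)/F(0))/t and half-life = ln(2)/k.
4. Keep the mildest visible variant that meets the decay requirement. Image it during growth, at arrest and hourly afterward. A three-hour half-life leaves about 40% after four hours and cannot resolve differences of minutes.
5. Repeat the block at arrest, because acidity may alter both decay and fluorescence. Attribute bright cells to continued expression only if untreated cells exceed the blocked distribution.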